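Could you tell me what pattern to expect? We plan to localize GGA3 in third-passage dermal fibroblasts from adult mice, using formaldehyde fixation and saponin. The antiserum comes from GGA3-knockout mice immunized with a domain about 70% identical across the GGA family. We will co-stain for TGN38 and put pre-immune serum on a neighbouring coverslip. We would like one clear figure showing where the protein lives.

Your figure would identify a protein by where an antibody lands, although close relatives live at the same address. Whenever that is so, the expected pattern can appear with or without the expected protein. The less target a cell holds, the more of its staining is owed to any binding to those relatives.

You may therefore see a neat patch beside the nucleus, overlapping TGN38, and it may well be GGA1. Mouse dermal fibroblasts express GGA1 well, while their GGA3 is at or below the detection limit of a blot. Both proteins would match your marker, and the pre-immune coverslip would be blank either way, because cross-reactive antibodies also arise on immunization. You could pass both controls and credit GGA3 with a signal it hardly contributes to. How bright it would be in fixed cells is unknown.

A knockout host can make antibodies to paralogs that it still expresses, so the serum's origin guarantees nothing. Before reading any image, blot your own cultures next to mouse brain, which is rich in GGA3, and probe for each family member. Then stain wild-type, GGA3-null and GGA1-null fibroblasts together. Whatever remains in the GGA3-null cells is something else, and its loss in the GGA1-null cells would identify it. If you cannot detect GGA3, change to cells that express it. Meanwhile, your legend should say only that the antiserum labels the trans-Golgi network.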